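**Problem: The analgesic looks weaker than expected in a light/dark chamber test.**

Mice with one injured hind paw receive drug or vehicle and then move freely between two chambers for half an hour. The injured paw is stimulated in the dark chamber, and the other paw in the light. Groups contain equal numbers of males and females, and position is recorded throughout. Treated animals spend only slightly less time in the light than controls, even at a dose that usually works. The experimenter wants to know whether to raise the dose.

**Possible cause:** The controls of one sex may not have acquired avoidance. Females can fail under settings that work for males, while whole-session totals look much the same. Half the animals then have no response for the drug to suppress, and the average effect falls by about half. A higher dose cannot repair this.

**Diagnosis:**

1. Rescore the recordings as percent time in light during each of six separate five-minute periods. Draw one line per mouse, with a panel for each sex and treatment.
2. Subtract the first period from the last to separate learning from initial preference.
3. Run a repeated-measures mixed model crossing treatment, sex and period. Treat a sex-by-period interaction as a warning, but take little comfort from its absence in small groups.
4. Most importantly, judge male and female vehicle groups independently. Each needs an overall dark preference and a growing move into the light, supported by the average change, its confidence interval and the count of mice that increase.

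**Action:**

- If both sexes pass with similar patterns, combine them.
- If either fails, present its trajectories and label its drug result inconclusive. Do not describe the drug as sex-specific.
- In passing groups, compare drug and vehicle changes directly, and give an interval for the difference. A smaller change under drug means less avoidance.
- Review crossings for sedation, allowing for their tendency to track light time. Measure withdrawal thresholds as well, because sensory relief can lessen avoidance and can also occur where avoidance never develops.

**Prevention:** Pilot each sex with sham and unstimulated controls, and use the variability to set group sizes. Stronger stimuli, shorter intervals or prior training confined to each chamber may help, but need validating in your injury model. Evidence for the female failure is limited and its cause is unknown. It gives no reason to drop females or assume they hurt less.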